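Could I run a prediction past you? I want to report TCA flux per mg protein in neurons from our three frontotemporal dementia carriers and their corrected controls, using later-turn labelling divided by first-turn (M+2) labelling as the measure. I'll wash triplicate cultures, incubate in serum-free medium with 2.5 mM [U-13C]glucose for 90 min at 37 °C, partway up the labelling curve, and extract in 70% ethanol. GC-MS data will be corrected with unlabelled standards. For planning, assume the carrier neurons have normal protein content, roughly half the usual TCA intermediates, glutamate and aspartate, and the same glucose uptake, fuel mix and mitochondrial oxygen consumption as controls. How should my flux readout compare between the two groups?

Let's draw the cycle as a tank, with labelled carbon flowing in. With the same oxygen consumption, fuel mix and protein content, we expect about the same true TCA flux per mg in both groups. But the carriers' tank is half the size, including glutamate and aspartate, which exchange with the intermediates and hold much of the carbon we have to replace. Labelling speed depends on flux divided by pool size, so their pools turn over about twice as fast.

We might hope that dividing by M+2 cancels this. It does cancel extraction yield and sample amount, but M+2 appears first, and the heavier species build up as labelled carbon goes round again. The ratio therefore keeps climbing until isotopic steady state, and we are deliberately sampling before then. Roughly, carriers at 90 minutes will look like controls at 180 minutes. If the ratio is rising about linearly, that gives a twofold difference, with less if it is approaching its plateau. Unlabelled standards correct only natural isotope abundance, and dividing by equal protein leaves the bias intact. Waiting for the plateau would not rescue it either, because the ratio would then mainly reflect carbon sources.

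So we should expect a higher readout in the carriers, plausibly around 1.5 to 2 times control as a rough estimate, despite unchanged flux. It would reflect faster turnover of smaller pools, and reporting it as increased flux per mg would mislead. To get that quantity, we should measure absolute pools with internal standards, including glutamate and aspartate, and sample a time course, say 10, 30, 60, 90 and 180 minutes. Fitting those data together with pyruvate enrichment gives nmol per minute per mg, which under your assumptions should be about equal between groups.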